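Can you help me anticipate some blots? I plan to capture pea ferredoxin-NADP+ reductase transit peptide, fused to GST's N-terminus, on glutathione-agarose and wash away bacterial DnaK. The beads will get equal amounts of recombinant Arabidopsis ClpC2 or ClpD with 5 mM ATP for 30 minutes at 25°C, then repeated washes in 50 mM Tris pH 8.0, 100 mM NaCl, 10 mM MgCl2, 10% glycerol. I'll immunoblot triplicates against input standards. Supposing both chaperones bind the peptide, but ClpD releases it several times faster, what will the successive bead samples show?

You should see both chaperones on the early beads, with the ClpD band fading faster through the washes. Each wash removes released chaperone, so the amount remaining reflects how slowly it lets go. As a rough illustration, if ClpC2 retained 80% per wash and ClpD dissociated four times faster, ClpD would retain about 40% per wash. After three washes, you would have about half the starting ClpC2 and only 7% of the ClpD.

Chaperones can also stick to GST or agarose, and that could hide the difference if such binding supplied most of the signal and survived washing. Here, though, we are taking peptide binding as given, folded GST is a poor chaperone substrate compared with an exposed transit peptide, and both proteins meet the same beads. Weak sticking should mostly wash out early, and any remainder would add a low floor to the curves, which a routine GST-only lane would show. It is unlikely to erase a severalfold difference in release. Your wash contains nothing that would elute the GST fusion, so the bait should stay in place.

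Convert each band to an amount using its own input standards, then express it as a fraction of the first bead sample, keeping wash times identical. Expect ClpC2 to persist into the later samples while ClpD drops steeply, perhaps below detection, even though both recognize the peptide.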